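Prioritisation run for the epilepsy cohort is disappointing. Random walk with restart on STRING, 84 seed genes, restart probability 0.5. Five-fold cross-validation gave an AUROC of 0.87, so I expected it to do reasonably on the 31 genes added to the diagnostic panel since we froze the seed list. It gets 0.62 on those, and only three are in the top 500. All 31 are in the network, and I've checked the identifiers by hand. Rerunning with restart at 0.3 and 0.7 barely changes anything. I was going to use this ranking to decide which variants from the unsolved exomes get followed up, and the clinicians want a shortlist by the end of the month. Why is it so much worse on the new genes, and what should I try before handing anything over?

Most likely the cross-validation was optimistic, and 0.62 is closer to your real performance. Established epilepsy genes cluster in channel and synaptic families, so random folds leave close relatives among the seeds, whereas newer genes tend to be more mechanistically varied. Hold out whole families or complexes instead. A fall towards 0.62 would support this.

Study bias probably adds to it, because STRING links genes mentioned together in papers and random walks favour hubs. Start with the quick check of ranking by degree alone. If that approaches 0.87, score each gene against walks from degree-matched random seeds. Also rebuild the network without text mining, ideally from a release predating your freeze. Leave the restart probability alone, and avoid tuning on the 31, since they are your only independent test.

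For this month, I would build the shortlist from the variants: de novo or biallelic status, gnomAD frequency, predicted consequence and phenotype fit, with LOEUF or missense constraint for dominant candidates and brain expression as support. Use the network only to break ties, and tell the clinicians that a low rank excludes nothing, as a top 500 cutoff would have lost 28 of 31 real genes.

Check the unsolved exomes against the updated panel first, if you haven't already, and put the strongest novel candidates into GeneMatcher early.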